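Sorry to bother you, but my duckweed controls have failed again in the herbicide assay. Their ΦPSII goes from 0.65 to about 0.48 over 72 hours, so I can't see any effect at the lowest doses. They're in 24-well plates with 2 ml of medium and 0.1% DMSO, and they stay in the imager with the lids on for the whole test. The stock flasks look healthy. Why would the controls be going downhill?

My best bet is that conditions in the lidded wells are running the plants down, mainly through CO₂ shortage and warming under continuous imager light. Healthy stocks point to the assay setup, and 0.1% DMSO is usually tolerated. Start with just one colony of two or three fronds per well, raise the lids slightly on spacers, and keep the plates beside the stock flasks between readings. Aim for about 24 °C in the medium itself.

The next suspect is light stress, either because the imager is brighter than the stock shelf or because it pulses frequently. Use about 100 µmol photons m⁻² s⁻¹, acclimate the stocks to that for a week, and measure once daily after a fixed time at the same actinic intensity.

Third, 2 ml of medium can change quickly through evaporation, nutrient use or pH drift, especially if it is crowded or contains algae. Compare volume and pH at the start and end. If they shift, renew the solutions daily or use six-well plates with 8 to 10 ml. Filling the outer wells with water reduces evaporation from the rest.

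Before changing anything, read a declining plate with its lid off. An immediate return to normal suggests condensation was distorting the measurement, while recovery over several minutes to an hour suggests CO₂ shortage or heat.

Then run controls alone for 72 hours. Put one lidded and one vented plate in the imager, and a matching pair beside the stocks, measured only at the start and end. Give each plate six wells with DMSO and six without. If venting helps, the lids are responsible. If both imager plates decline, look at its light, heat and pulse schedule. If only the solvent wells decline, use fresh DMSO at 0.01%. If everything declines, move to larger wells and fresh medium.

Record frond area too. Controls should double in under about 2.5 days, and growth may reveal low-dose effects that ΦPSII misses.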